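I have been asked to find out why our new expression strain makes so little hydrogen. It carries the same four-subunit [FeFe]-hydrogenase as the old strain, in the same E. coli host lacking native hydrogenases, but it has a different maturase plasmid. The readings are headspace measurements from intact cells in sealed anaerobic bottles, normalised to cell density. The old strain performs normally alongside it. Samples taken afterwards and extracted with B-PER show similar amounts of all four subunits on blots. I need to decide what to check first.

The usual move is to suspect maturation, which can mislead when activity is measured after detergent lysis. That treatment can leave a multisubunit hydrogenase present but almost inactive, and I would then repeat the extraction by sonication under argon with DTT and FMN.

These hydrogen readings came from intact cells, though. B-PER touched only the blot samples, after the measurement, so it cannot explain the deficit. Maturation is the sensible suspect. I will verify the new plasmid and check maturase expression, keeping the old strain as my positive control.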